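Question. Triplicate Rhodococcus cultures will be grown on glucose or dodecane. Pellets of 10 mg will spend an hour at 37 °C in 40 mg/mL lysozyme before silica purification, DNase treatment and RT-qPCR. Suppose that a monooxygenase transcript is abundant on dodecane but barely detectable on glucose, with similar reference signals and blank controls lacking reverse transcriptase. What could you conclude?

Model answer. A near-negative result after one fixed treatment might mean that the treatment was too weak for that sample. In mouse brain, a dose of labelling vector that lights up hippocampal neurons can leave Purkinje cells dark, probably because they need more to switch on.

That explanation requires an input below the target's threshold, as when 2 mg/mL lysozyme for 15 minutes makes Rhodococcus seem impossible to digest. These conditions, however, are the ones that reliably open its waxy envelope and give intact RNA: 40 mg/mL, 37 °C and one hour, with no detergent, followed by a column. The matching reference signals agree. Normalise as usual, and conclude that the gene is expressed far more strongly on dodecane.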